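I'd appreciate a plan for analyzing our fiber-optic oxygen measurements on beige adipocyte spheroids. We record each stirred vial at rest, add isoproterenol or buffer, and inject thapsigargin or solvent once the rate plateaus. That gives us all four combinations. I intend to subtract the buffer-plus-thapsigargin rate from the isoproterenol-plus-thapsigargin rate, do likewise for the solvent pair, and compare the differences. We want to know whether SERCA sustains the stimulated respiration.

Base your answer on the two stimulated groups, each referred to its own initial rate. Thapsigargin can speed up resting cells without adding anything to cells that are already stimulated. Your subtraction would then remove oxygen use that the drug never added to those vials, creating apparent inhibition even though it went in last.

First, convert the oxygen slopes into rates and plot every phase. Take B before any addition, and take P at a matched time after thapsigargin or solvent in the stimulated vials.

Next, use group means to find the fraction lost, 1 − (P − B)thapsigargin / (P − B)solvent. The solvent vials account for natural fading of the response. Only a fall in this total rise, with toxicity excluded, argues for dependence.

Then report the change in the unstimulated thapsigargin vials separately. Evidence for a resting rise is narrow and comes from cultured UCP1-knockout brown adipocytes, so these vials tell you whether spheroids share it.

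Finally, test spare capacity with FCCP and seek confirmation by SERCA2 knockdown, since an unchanged rate cannot exclude a ceiling or compensation.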